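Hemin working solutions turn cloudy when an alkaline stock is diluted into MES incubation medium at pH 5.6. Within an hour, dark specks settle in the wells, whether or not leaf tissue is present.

The specks are almost certainly hemin, which aggregates and precipitates at acidic pH.

1. Replace MES with 10 to 20 mM HEPES at pH 7.5, including in the mocks.
2. Make fresh 10 mM stock in 0.1 M NaOH, protect it from light and dilute to 10 to 25 µM with rapid mixing. Recheck the pH.
3. Leave a sample without tissue for an hour, then spin it. If you get a dark pellet, reduce the hemin and omit calcium and magnesium salts.

If you need pH 5.6, try premixing hemin with equimolar BSA at neutral pH. This lowers free hemin, so retest the dose and include a BSA control. Repeat any experiments that used cloudy solutions, since the dissolved dose was unknown.

Even dissolved hemin may enter leaf discs poorly, though results vary between labs. If you're trying to raise intracellular heme, check it against the precursor 5-aminolevulinic acid (0.5 mM, 24 hours in darkness).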